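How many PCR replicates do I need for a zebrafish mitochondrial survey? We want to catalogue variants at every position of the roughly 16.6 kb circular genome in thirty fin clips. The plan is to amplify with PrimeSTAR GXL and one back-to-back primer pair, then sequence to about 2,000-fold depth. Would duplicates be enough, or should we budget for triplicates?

Best answer: Before choosing, ask whether every position is actually being measured. Bases supplied by a primer reflect its synthesis, and repeating a reaction simply repeats that substitution. Your pair covers about 50 bases, which will look invariant in every fish. Triplicates would agree perfectly while undercounting variants.

There is a one-pair alternative worth piloting. On circles of 8-11 kb, GXL with inward-facing primers about 130 bp apart gives the expected small fragment and also the whole circle plus that overlap, at only slightly lower efficiency than outward primers. Both binding sites recur inside the long product. The mechanism is unknown, and I can't promise that it extends to 16.6 kb.

Try it on two samples, with non-overlapping sites in unique sequence and your present pair as a control. Titrate the template and lengthen the extension if needed. Success should give a band near 16.7 kb. Purify and sequence it, trim the terminal oligos, and call each site from reads running past that primer's 5′ end. If it fails, add a separate amplicon across your original primer sites. Then use agreement between pilot duplicates to decide whether you need a third.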